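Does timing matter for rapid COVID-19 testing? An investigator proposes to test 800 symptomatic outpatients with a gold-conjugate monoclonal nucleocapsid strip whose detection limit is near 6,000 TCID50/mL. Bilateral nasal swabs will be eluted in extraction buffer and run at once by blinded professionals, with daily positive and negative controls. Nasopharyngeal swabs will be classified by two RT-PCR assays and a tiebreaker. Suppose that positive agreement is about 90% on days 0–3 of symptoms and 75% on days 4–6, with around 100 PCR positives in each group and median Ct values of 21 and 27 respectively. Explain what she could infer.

With about 100 positives per group, the 15-point difference has a 95% confidence interval of roughly 5 to 25 points, so chance is an unlikely explanation. The six-cycle rise in Ct implies roughly 60-fold less viral RNA later, bringing more samples near or below the strip's detection limit. Could antigen excess be causing false negatives through a hook effect? That requires extreme concentrations and would mainly penalise the early, high-load group, so it could only narrow this gap.

She can infer that timing matters in symptomatic outpatients. The strip misses about one in ten PCR-positive patients on days 0–3 and one in four on days 4–6, most likely because viral load falls.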